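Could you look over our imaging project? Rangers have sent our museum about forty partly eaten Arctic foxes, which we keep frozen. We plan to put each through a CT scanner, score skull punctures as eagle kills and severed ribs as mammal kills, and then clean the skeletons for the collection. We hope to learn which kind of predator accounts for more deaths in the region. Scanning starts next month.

That scoring could credit eagle kills to mammals. An eagle can kill an Arctic fox without piercing the skull and then sever its ribs while eating. Cleaning the skeletons would destroy the evidence needed to correct the mistake.

First, photograph each head as received and note whether the jaws are closed. Scan it frozen if you wish, but as soon as it thaws, open the mouth and search around the teeth, cheeks, tongue and throat. A fox that fought back may retain feathers after its wounds have been consumed, and CT can easily miss them. Photograph them in position, remove them with clean forceps, and send them dry and separately packed for identification.

Second, take DNA samples from wound margins, then peel back the skin over the upper neck and shoulders. Talon punctures with bleeding establish an eagle kill, whereas paired holes with crushing suggest teeth.

Finally, treat eagle feathers in the mouth as a probable kill when no other killer is indicated, and leave specimens showing only feeding damage unassigned. These criteria are provisional, so check the rangers' field notes and present counts both with and without probable cases.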